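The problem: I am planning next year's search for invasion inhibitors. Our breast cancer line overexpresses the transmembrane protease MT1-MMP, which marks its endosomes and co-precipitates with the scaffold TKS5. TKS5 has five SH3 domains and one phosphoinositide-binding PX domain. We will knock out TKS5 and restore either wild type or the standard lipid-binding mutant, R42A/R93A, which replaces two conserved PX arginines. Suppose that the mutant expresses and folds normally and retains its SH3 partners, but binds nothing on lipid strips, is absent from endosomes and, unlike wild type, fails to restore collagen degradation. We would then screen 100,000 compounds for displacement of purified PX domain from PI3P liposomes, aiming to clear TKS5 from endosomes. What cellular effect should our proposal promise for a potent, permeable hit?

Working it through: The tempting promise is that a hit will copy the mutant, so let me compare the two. A hit is selected only for breaking lipid binding. Is that all the mutant has lost? Normal expression, folding and SH3 binding show that the protein is broadly intact, but none of them tests whether the altered PX surface has another job.

Your own description offers a candidate. MT1-MMP is abundant, sits on these very endosomes and co-precipitates with TKS5, and nothing assigns that association to an SH3 domain. Lipid-binding domains can also bind proteins. If replacing two arginines breaks a direct or indirect link to the protease, you could get every supposed result even if PI3P contributed little. A potent, permeable hit could then empty your liposomes while leaving most TKS5 on endosomes. The collagen defect is ambiguous for the same reason.

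I would therefore promise neither endosomal clearance nor reduced invasion yet. The mutant shows that recruitment needs an intact PX domain, and leaves the lipid's share unresolved.

Before screening, restore R42A and R93A separately at matched expression, and test each for lipid binding, MT1-MMP co-precipitation and intensity on endosomes. Alongside that, acutely deplete PI3P with a VPS34 inhibitor while imaging wild-type TKS5, in case the mutations do not separate the functions. Commit to 100,000 compounds only if losing the lipid interaction alone removes most of the endosomal pool.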